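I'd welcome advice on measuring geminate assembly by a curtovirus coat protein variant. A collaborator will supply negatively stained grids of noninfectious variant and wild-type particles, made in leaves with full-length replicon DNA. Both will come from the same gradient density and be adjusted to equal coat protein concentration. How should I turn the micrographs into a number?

Unequal expression is the usual worry, but your grids will be matched for protein. The harder matter is naming structures from pictures, because small units lying together can reproduce the contour of one larger unit. In bird tissue, small Leucocytozoon parasite stages packed into a blood vessel can be recorded as one giant stage, with the vessel wall mistaken for its capsule.

Likewise, two adjacent isometric shells, called a double, can pass for one geminate capsid and exaggerate assembly. With full-length DNA, even a protein unable to form the geminate interface can give many doubles at normal density. Whether your variant does so needs checking.

Score the junctions blind, using criteria set on wild type. Only pairs divided by a straight, full-width line are geminates (G). Rounded pairs lacking it are doubles (D), and lone shells are singles (I). List ambiguous particles separately, and report G/(G + D + I) and G/(G + D) for each protein.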